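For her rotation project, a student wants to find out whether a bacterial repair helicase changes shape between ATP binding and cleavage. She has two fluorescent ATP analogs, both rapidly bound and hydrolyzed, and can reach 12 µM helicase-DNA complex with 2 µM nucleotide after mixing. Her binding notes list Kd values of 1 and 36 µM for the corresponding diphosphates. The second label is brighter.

**Which analog should she use?**
She should use the first, whose diphosphate Kd lies far below the enzyme concentration. Product retention, [E]/([E] + Kd), is about 92%, against 25%.

**How could the brighter label mislead her?**
Most of its product escapes and dims. That loss can cancel a small conformational rise, hiding a real step.

**If a slow rise matches the cleavage rate, which event comes first?**
She cannot yet tell, because cleavage keeps pace with any earlier step limiting it. If the rise persists with similarly labeled ATPγS, with negligible hydrolysis confirmed, that supports the shape change coming first.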